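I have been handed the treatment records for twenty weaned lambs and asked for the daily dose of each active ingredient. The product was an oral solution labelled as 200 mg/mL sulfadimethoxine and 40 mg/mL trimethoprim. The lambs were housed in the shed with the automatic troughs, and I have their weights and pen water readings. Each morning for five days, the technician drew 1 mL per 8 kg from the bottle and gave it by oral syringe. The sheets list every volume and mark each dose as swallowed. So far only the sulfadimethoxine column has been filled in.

Can I fill in the trimethoprim column by dividing by five? I would refuse to do that for a product made up as a concentrated stock in water and pumped to troughs. On that route the less soluble ingredient can be left behind, probably as a precipitate, even when the stock looks fine. The sulfonamide can then be near target with very little trimethoprim beside it, and each drug needs measuring where the animals drink.

These doses went from bottle to syringe to mouth. The solution was never diluted into a stock or sent along a pipe, so there was no such stage at which the ingredients could part company. The labelled ratio applies, and I can do the ordinary calculation.

First, I will match each lamb's recorded volume to its weight and confirm that the label strengths were copied correctly.

Second, I will recalculate sulfadimethoxine as volume in mL times 200 mg/mL, divided by weight in kg. A 32 kg lamb given 4 mL received 800 mg, or 25 mg/kg.

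Third, I will divide by five for trimethoprim. That lamb received 5 mg/kg, which agrees with 4 mL times 40 mg/mL divided by 32 kg.

Fourth, I will repeat this for every lamb and day, using the volumes actually recorded, since rounding to a syringe mark shifts the dose slightly. Then I will give the mean and range for each drug. The water readings play no part, because the troughs carried no medicine.

Finally, I will head the table "administered oral dose" and state that it comes from recorded volumes and labelled strengths. Oral trimethoprim barely reaches the blood in weaned lambs, so any later claim about its effect would need plasma data. Today's question is how much they were given, and the sheets answer that without further assays.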